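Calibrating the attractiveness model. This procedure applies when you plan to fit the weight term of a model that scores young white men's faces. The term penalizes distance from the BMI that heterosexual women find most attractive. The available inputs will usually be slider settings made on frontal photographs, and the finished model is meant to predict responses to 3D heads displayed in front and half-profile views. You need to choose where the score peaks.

1. Label every setting by format. Around BMI 22, women set two-view 3D faces about 1.4 units above matched photographs, so a peak fitted to photographs risks rewarding heads that are too lean.

2. Have one panel adjust the same men both ways, in randomized blocks, and average 3D minus photograph. Pairing keeps differences in taste out of the offset.

3. Repeat with another slider centre. The heavier settings could reflect a real preference informed by the half profile, or just as plausibly a rendering process that makes weight count for less. The first calls for moving the peak, and the second for flattening it.

4. Try converting archived settings with your offset if it is stable. Until it is available, 1.4 is a placeholder for similar stimuli spanning BMI 18 to 26 and mostly white raters aged 18 to 45.

5. Fit the final peak to the 3D settings if they hold across ranges, since that is the display being predicted. If they follow the centre, leave the peak unfixed.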